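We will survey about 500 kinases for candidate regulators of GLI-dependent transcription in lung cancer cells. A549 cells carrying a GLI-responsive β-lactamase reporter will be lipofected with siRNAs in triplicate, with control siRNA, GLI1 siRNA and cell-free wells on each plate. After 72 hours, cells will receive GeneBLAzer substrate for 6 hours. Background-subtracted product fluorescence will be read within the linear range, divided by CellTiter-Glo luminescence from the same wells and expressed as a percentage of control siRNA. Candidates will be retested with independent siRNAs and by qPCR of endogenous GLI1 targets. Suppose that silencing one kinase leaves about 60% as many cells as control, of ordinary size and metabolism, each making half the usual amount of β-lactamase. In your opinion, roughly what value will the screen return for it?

The detail to notice is the denominator. CellTiter-Glo measures ATP, so it stands in for cell number only while ATP per cell stays steady. That matters for a knockdown that leaves 40% fewer cells, since we might worry that toxicity is passing for reduced GLI signalling.

For that to distort the value, the remaining cells would need an abnormal ATP content, or the fluorescence would have to be out of proportion to the enzyme present. Here the cells have ordinary size and metabolism, background is subtracted, and the reading is in the linear range. Both measurements also come from the same well, so the loss of cells cancels.

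Product fluorescence will be about 0.6 × 0.5 = 0.30 of control, and luminescence about 0.60. Dividing one by the other, the screen will return roughly 50% of control siRNA. This correctly reports the halving of β-lactamase per cell, and the kinase should go forward to the planned retesting with independent siRNAs and qPCR of endogenous GLI1 targets.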